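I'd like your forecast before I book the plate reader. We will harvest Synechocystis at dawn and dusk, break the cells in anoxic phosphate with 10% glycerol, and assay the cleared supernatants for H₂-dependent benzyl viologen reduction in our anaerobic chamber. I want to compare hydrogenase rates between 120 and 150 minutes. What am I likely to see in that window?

Your measurement takes place amid all the soluble material of the original specimen. Such background can interfere with detection, so that plenty of target gives little response. With newborn stool, for instance, a solvent that works nicely on pure alcohol markers also carries interfering matter into the analysis.

For you, the interference probably comes from small inhibitors or residual oxygen in the supernatant. Untreated extracts can stop reducing dye after roughly half an hour, so both traces may be flat long before your window, concealing any difference between dawn and dusk.

Working anoxically won't by itself ensure lasting activity. Inside the chamber, run 0.5 mL of each supernatant through a 5 mL desalting column equilibrated with your anoxic buffer. Adjust the eluate to 0.5 mg/mL protein and 2.5 mM reduced glutathione, made fresh. The peak rate should roughly double, with a little over half of it remaining in your window. Record from the start so that you can report both.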